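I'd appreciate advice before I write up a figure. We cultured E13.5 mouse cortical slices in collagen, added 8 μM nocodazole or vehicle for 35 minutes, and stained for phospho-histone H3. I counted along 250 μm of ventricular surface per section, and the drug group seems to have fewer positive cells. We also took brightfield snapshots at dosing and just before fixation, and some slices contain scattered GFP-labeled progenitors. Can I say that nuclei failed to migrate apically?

Counts like yours come from laying a fixed ruler along a sheet of cells whose shape depends on microtubules. Once those depolymerize, the wall can thin and the apical endfeet broaden, so your 250 μm holds fewer progenitors. Expect something like a 1.2–1.3-fold lengthening, enough to produce an apparent loss of about one mitosis in five. This has not been uniform across labs, so use your snapshots to find out whether it happened to you.

Begin by outlining the curved ventricular border between the same two recognizable features in each pair of snapshots. Work in the plane of your sections. Then calculate:

s = (drug length after / drug length before) / (vehicle length after / vehicle length before)

Apply that factor to every treated slice:

corrected mitoses per 100 μm = s × 100 × mean count per window / 250

Compare those values with vehicle. This multiplication is the part most likely to change your conclusion. Alternatively, recount all apical mitoses between matched landmarks, which accounts for the lengthening automatically.

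Next, see whether the GFP cells lie farther apart and the wall has become thinner, as either would support spreading. If you can, image ZO-1 from the ventricular face as well. Your outlines capture only one direction, whereas mean endfoot area captures both. Should the area rise by about s², consistent with equal stretching each way, use s² for your fixed-thickness sections. You could then find more mitoses with the drug than without it.

In the figure, show the original densities, s and the adjusted densities, with intervals that include the error in s. If the gap closes, these counts offer no evidence of failed migration. If it persists, call it compatible with impaired migration. Since nocodazole may also keep cells in mitosis longer, you would need to follow nuclei by time-lapse to say how many failed to arrive.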